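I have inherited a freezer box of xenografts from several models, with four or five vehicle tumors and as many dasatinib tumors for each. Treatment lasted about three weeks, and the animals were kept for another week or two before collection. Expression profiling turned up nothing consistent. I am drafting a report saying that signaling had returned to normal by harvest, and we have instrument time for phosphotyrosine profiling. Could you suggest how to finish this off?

Your draft may declare a recovery that never happened. Following weeks of dasatinib, Src family kinases, their substrates and other targets can remain underphosphorylated for one to three weeks. Plasma clearance, inconsistent expression results and even tumor regrowth cannot exclude that. Use the instrument time on this box, expecting a decrease.

First, retrieve tumor sizes and dosing dates, and verify prompt freezing. Tag the peptides isobarically, then enrich by phosphotyrosine antibody and metal affinity. Take loading factors from the immunoprecipitation supernatant's channel medians, as phosphopeptide centering could flatten a real loss.

Next, compute log2(treated intensity / mean vehicle intensity) within models. Test across them with Benjamini–Hochberg correction and check that directions agree. Run kinase enrichment on what falls, looking for Src substrates such as tensin and CDCP1. DDR1 and ephrin receptors should decline too, while an unrelated drug should give another pattern. Check size, protein abundance and immune content as confounders.

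Finally, report the magnitude you measure, because existing evidence is thin. Leave the mechanism and growth dependence open.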